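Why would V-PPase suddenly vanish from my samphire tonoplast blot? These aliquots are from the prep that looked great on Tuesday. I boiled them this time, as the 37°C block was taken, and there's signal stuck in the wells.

Boiling is almost certainly the cause. V-PPase is extremely hydrophobic, with about 16 transmembrane helices, and when boiled in SDS it forms aggregates too large to enter the gel. That is the signal in your wells, and the rest of your prep should be fine.

The aggregation rarely reverses, so start again:

- Thaw an unheated aliquot on ice and add sample buffer to a final 2% SDS and 50 to 100 mM fresh DTT.
- Warm it at 37°C for 20 to 30 minutes. If the block is taken, use an incubator or give it 30 minutes on the bench.
- Spin for 2 minutes at full speed at room temperature and load the supernatant. Keep it off ice at this stage, as SDS can precipitate.

To confirm, split that aliquot, boil half, and run the two side by side at Tuesday's loading. Leave the stacking gel attached for the transfer. You should see the usual band at roughly 70 to 80 kDa in the warmed lane and signal at the top of the boiled one.

If the warmed lane is also poor, the pattern tells you what to do:

- Signal still in the wells means incomplete solubilisation, possibly after freezing and thawing. Use more sample buffer per microgram of protein and add 4 to 6 M urea, staying at or below 37°C.
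- Smaller bands or a low smear suggest proteolysis since Tuesday. Take an aliquot that has never been thawed and add fresh protease inhibitors as it melts.
- No signal anywhere points to transfer or detection, so check the Ponceau stain and then try a fresh antibody dilution.

If you boiled every aliquot, an hour at room temperature with urea added to about 8 M and fresh DTT is worth one try, but you will need a new prep for anything quantitative. V-ATPase subunits A and B also run well after 37°C, so one gently warmed sample will serve for both pumps.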